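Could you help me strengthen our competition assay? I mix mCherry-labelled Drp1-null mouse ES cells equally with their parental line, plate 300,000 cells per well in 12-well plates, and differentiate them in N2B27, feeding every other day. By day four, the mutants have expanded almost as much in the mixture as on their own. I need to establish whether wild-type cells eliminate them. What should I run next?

The natural first move is to add cells so that the lines touch more and fight over food. That is likely to weaken elimination further. Cells with faulty mitochondria stay alive through ATF4, a stress response factor induced by amino acid shortage. Wild-type neighbours appear to make them take up more proline, which represses ATF4 and kills them. Your crowded wells probably run out of proline, so the most useful change is to plate fewer cells.

1. Seed 40,000 of each line per well, roughly 20,000 total cells/cm². Add conditions with 20,000 and 80,000 of each, and retain your current condition for reference. Grow both lines alone at every total density.
2. Give all wells the same volume of N2B27 containing about 0.2 mM proline, changed daily. Avoid a surplus, because an extra 0.5 mM causes apoptosis even in wild-type monocultures.
3. Count each genotype on day three, when competition starts, and on day four. Divide final by seeded numbers for expansion. Elimination is 1 − (mutant expansion in coculture / mutant expansion in monoculture).
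4. Take the density with the most elimination and healthy monocultures. Watch for poor growth in the sparsest wells.
5. Stain for ATF4 on day three. Mutants should have high levels alone and low levels when mixed.
6. Withdraw proline for 48 hours from day one. Mutant ATF4 and survival should recover while differentiation continues, and half the usual proline should bring killing back. Separately, 20 nM halofuginone should rescue them by activating the starvation response, though 10 nM may not.
7. Assay proline in spent medium from your original density, and test whether replacing what was consumed restores elimination.

Evidence for the density effect is thin, other labs have had mixed results, and depletion is still an inference. Let steps 1 and 7 show whether it applies before you conclude that your mutant escapes competition.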